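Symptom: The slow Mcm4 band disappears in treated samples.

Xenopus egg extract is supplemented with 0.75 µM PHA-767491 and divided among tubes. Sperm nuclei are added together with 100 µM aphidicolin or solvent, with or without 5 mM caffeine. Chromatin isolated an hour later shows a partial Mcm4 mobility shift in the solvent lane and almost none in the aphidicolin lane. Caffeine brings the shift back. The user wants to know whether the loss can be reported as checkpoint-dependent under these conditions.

Compare aphidicolin with its matched solvent control, with and without caffeine, and read the rescue in the usual way. A loss that caffeine reverses supports checkpoint dependence.

Adding a drug together with sperm causes trouble when that drug is etoposide. It traps topoisomerase II during decondensation, stunts the nuclei and reduces Cdc7 binding by a route that caffeine cannot reverse. Etoposide is therefore held back for about 30 minutes. These tubes contain aphidicolin, which stalls DNA polymerases without trapping topoisomerase II or disturbing assembly. The existing schedule can stay.

1. Use unsaturated exposures of samples collected at the same time after sperm addition, since the shift changes as replication proceeds.
2. Draw a box around the whole Mcm4 signal in each lane and divide it into upper and lower halves of equal height. Subtract the background.
3. Calculate percentage hyperphosphorylation as 100 × upper signal / total signal.
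4. Subtract the aphidicolin value from the solvent value. Repeat for the pair containing caffeine. The gap should largely close if the loss requires the checkpoint.
5. Report a checkpoint-dependent loss of Mcm4 hyperphosphorylation during partial Cdc7 inhibition, and give the PHA-767491 concentration.

The inhibitor belongs in that statement because it makes the response visible. Checkpoint kinases bring the phosphatase PP1 to chromatin, but fully active Cdc7 usually replaces the phosphate that PP1 removes. With the kinase partly inhibited, PP1 can erase nearly the whole shift. The rescue thus shows that the checkpoint is needed, without implying that it would be enough in uninhibited extract.

Laboratories have had mixed results with this response, so check it in your next extract batch. Confirm there that the inhibitor alone reduces the shift only partly and that caffeine still reverses the further loss.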